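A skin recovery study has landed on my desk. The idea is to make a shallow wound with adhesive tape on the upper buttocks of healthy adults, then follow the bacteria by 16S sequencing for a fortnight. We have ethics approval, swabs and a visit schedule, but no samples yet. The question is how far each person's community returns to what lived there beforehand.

Above all, I must take the deep baseline at about 10 strips, while wounding with 15. Swabbing the new wound is tempting, but bacterial DNA is generally undetectable there, and a contaminant profile would understate recovery. The surface alone misses the deeper community that regrowth comes to resemble.

I will give depths 0, 5 and 10 their own patches on one side, and wound a separate patch for every follow-up on the other.

Experience elsewhere is mixed, so anyone following this should pilot those depths against blanks by qPCR.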